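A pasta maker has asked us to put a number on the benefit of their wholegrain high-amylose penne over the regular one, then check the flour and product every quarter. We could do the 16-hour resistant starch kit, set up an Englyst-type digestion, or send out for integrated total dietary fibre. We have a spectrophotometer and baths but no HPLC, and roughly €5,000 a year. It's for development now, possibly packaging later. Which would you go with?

I'd use the 16-hour kit in house and send out a few fibre samples when packaging gets closer. The kit is an official method (AOAC 2002.02), suits your equipment and is the easiest to keep consistent between quarters.

Start with three production batches of each penne, in triplicate. Test it as eaten, fixing the cooking time, water ratio, mincing and delay before digestion, because cooling raises resistant starch. Use about 0.5 g wet, measure moisture, and report per 100 g cooked and as a share of total starch. Each quarter, run both flours and both pastas with the kit control and frozen normal and high-amylose reference wholemeals. Allow roughly €1,000 to €1,500 a year for consumables, with labour extra.

Reserve one lot of pancreatic amylase, and run old and new together before switching. A lot change can double or halve a wheat wholemeal result while the kit control stays steady, and flours shift unequally. Cooked pasta may or may not be affected, so repeat the comparison with a second lot before quoting "x times more" or relying on a claim threshold. If they disagree, report each and claim only what both support.

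For packaging, the EU claim about a smaller blood glucose rise requires resistant starch to replace digestible starch and make up at least 14% of total starch, so check that early. If they prefer "high fibre", which needs 6 g per 100 g, outsourced integrated fibre (AOAC 2017.16) is the better test, typically at several hundred euros a sample. It already includes resistant starch, so don't add the two.

Englyst is worth setting up only if slowly digestible starch becomes the selling point, as it is harder to reproduce.

If their regular penne is refined, ask for an ordinary wholegrain one too, to separate the bran's contribution from the amylose's.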